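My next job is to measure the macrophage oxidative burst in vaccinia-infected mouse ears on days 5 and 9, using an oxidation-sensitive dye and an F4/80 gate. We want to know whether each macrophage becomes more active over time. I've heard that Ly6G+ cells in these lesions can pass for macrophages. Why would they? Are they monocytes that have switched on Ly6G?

The resemblance is real, in one vaccinia strain at any rate. On day 5, Ly6C+Ly6G+ cells in the ear express Csf1r-GFP and carry more F4/80 and CD68 signal than CMD-independent background staining of CD11b- cells, and enriched preparations appear largely mononuclear.

Why they look like this is unsettled. They probably don't come from monocytes, because on day 5 they lack the CX3CR1 reporter signal seen in Ly6C+Ly6G- cells. But that reporter reflects recent expression, so monocytic cells that had shut it off could look the same. Nor is it settled whether they are neutrophils or another cell type. Ancestry would need fate mapping or cell transfer.

I can design the assay without that answer. The two subsets differ in reactive oxygen production, and the Ly6G+ cells accumulate later, becoming the biggest Csf1r-GFP+ population after day 7. A pooled signal could therefore change between my harvests without any cell becoming more active. Here is my procedure.

1. I'll stain ear digests for viability, CD11b, F4/80, Ly6C and Ly6G (1A8), with CD19, CD90 and NK1.1 in a dump channel. The cells must stay alive, so intracellular CD68 belongs in a parallel tube.
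2. I'll keep dye loading and incubation time constant, and include a tube without dye.
3. I'll gate live, single, dump-negative CD11b+ cells and divide them by Ly6C and Ly6G before looking at oxidation. This is the step that decides whether the result means anything.
4. I'll set F4/80 and CD68 thresholds with fluorescence-minus-one and isotype controls, then record what fraction of my intended macrophage gate is Ly6G+ each day.
5. I'll report cell number and median dye fluorescence for each subset, named by its markers.

To decide whether activity rises, I'll compare day 5 with day 9 within the Ly6G- F4/80+ cells and plot the Ly6C+Ly6G+ burst beside them.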